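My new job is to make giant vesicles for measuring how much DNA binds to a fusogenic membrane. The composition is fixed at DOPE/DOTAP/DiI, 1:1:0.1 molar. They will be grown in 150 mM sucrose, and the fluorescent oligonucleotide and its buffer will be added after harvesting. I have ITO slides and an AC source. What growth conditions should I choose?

Buffer salts might interfere with electroformation, but they won't arrive until it is over. More troubling is that I keep thinking of this as two components plus a colour. Anything incorporated at several percent helps decide how a material packs, so conditions inferred from the other ingredients can produce the wrong structure.

My colour is nearly 5 mol% carbocyanine, enough to promote connections between these bilayers from about room temperature. They probably hinder swelling. If I simply stayed above the melting points and worked on the bench, I would have essentially no vesicles for the binding assay, even with plasma cleaning and more voltage.

I will therefore grow them where the three-component mixture is lamellar, using the empirical setting of 3 ± 1 °C for three hours. I'll use nitrogen-plasma-cleaned slides, check the temperature at the chamber, and raise the amplitude from the DOPC value over several cold runs. The DNA goes in only after I have seen vesicles settle in matched glucose, allowing 30 minutes at 20 °C.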